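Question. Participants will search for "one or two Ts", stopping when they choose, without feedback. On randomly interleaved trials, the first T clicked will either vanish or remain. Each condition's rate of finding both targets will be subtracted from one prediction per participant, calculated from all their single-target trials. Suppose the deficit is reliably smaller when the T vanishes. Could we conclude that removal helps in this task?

Model answer. Practice and fatigue cannot systematically favour either condition, because their order is random. Both scores do depend on a measured anchor, and a displaced anchor biases whatever is judged against it. Bat torpor, for instance, is undercounted when the supposedly warm reference temperature is actually cold. Here, promising a T encourages persistence until the first find, raising single-target accuracy and probably enlarging both deficits.

To create a difference between conditions, however, the anchor would have to differ between them. The same prediction enters both scores and cancels exactly, leaving only the difference in finding both targets.

We could therefore conclude that removal helps in this task. Run the paired comparison as planned, and report the improvement with its confidence interval.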